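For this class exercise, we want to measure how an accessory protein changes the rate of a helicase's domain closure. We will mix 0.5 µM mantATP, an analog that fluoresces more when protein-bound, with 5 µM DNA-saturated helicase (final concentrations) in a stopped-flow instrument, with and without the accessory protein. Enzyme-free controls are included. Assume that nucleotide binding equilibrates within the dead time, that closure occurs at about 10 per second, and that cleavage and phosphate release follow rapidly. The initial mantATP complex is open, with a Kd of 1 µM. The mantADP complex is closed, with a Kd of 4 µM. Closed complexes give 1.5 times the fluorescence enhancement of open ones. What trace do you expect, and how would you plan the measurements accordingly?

My first instinct is a rise at about 10 per second, since closed complexes are brighter. But mantATP is also a substrate, and closure promptly converts it into a more weakly bound product. I need to follow occupancy as well as brightness.

With 5 µM helicase, 0.5 µM nucleotide and a Kd of 1 µM, about 82% is bound within the dead time. Taking the open enhancement as one, the starting signal above free nucleotide is 0.82. After closure and cleavage, a Kd of 4 µM leaves about 54% bound. Multiplying by 1.5 gives 0.81, so dissociation cancels the brightening almost exactly.

Could an intermediate produce a bump? Closed ATP complexes should not accumulate, because cleavage and phosphate release are fast. Slow mantADP release would give a rise and fall, but binding is stated to equilibrate within the dead time. Repeated turnover cannot help either, since enzyme is in excess and each nucleotide is cleaved once.

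I therefore expect an unresolved jump above the enzyme-free control, followed by an essentially flat trace, and I am confident of that under these assumptions. The control would reveal binding without explaining the flatness. Worse, an accessory protein that merely changed an affinity could create a visible phase and appear to switch closure on.

The cancellation depends on concentration, so I can break it. At 40 µM helicase, occupancy goes from about 98% to 91%, and the signal climbs from 0.98 to 1.36. Saturation also helps the interpretation, because the observed rate is approximately the closure rate multiplied by the fraction of mantATP bound.

I would run the comparison at about 40 µM DNA-saturated helicase, keeping 0.5 µM mantATP and scaling the accessory protein to saturate it. Since that protein might weaken nucleotide binding, I would repeat both conditions at 20 µM to confirm that the fitted rates have leveled off. Without accessory protein, I should then see a clear exponential rise with a half-time near 70 milliseconds.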